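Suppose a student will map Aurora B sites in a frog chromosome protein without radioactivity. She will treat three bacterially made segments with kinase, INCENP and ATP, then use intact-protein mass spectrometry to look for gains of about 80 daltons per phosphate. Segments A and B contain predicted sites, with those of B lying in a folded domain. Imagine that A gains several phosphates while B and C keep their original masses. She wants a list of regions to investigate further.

**Question 1. Can she restrict her list to A?**

No. The spectrum shows that B, as constructed, was not detectably phosphorylated. A bacterial fragment can be negative even though a shorter piece of it is an efficient substrate. This happens with Aurora B and a worm kinesin, although it rests on one fragment pair and she must test whether it applies to her protein. Changing the detector doesn't remove the question, because no instrument can find a phosphate that was never added. Heavy modification of A is also no reason to dismiss the predicted sites in B.

**Question 2. What experiment should she do next?**

She should express a shorter piece of B, choosing its ends to retain the predicted sites without aiming for a set length. She should then treat B and the new piece in parallel, in matched amounts, with Aurora B and INCENP. Folded full-length protein belongs in the experiment too, if she can get it.

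A known substrate will show that the enzyme works. Kinase-dead, tag-only and no-substrate reactions will reveal signals from other sources, including Aurora B phosphorylating itself. She should count only phosphorylated species absent from all three.

**Question 3. How should she act on the spectra?**

If both pieces gain phosphate, she keeps the region and suspects her first assay. If neither does while the known substrate does, she lowers its priority without ruling it out.

If only the shorter piece gains phosphate, she has a candidate. The longer segment might misfold and conceal a real site, or trimming might uncover a residue that the kinase never normally reaches. These spectra cannot tell her the cause. In that event she should list region B along with A, identify the residue by tandem mass spectrometry or alanine substitution, and seek its phosphorylation in native protein before reporting a real site.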